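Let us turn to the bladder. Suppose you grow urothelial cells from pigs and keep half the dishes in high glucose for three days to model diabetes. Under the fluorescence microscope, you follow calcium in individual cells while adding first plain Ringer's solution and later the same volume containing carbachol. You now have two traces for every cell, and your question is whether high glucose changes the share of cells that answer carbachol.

Most of you would draw a line three standard deviations above the mean Ringer's response. That works while Ringer's produces only noise. But adding liquid pushes on cells, and a treatment may make them sensitive to the push.

Do the arithmetic. If one cell in ten answers Ringer's with amplitude A, the mean is 0.1A and the standard deviation is 0.3A. Your line lands at A, the height of a real response. Good carbachol responses now fall beneath it, and the more excitable dish may look less responsive.

So we limit how high the line can go. First, check that the traces recover between additions, and measure every response as the smoothed peak minus the baseline immediately before it. Second, pool Ringer's responses from normal-glucose dishes across your experiments. Choose a value, C, that clears their noise yet sits below obvious carbachol responses. Settle it before comparing treatments, and keep the microscope settings constant.

Third, and this matters most, calculate the mean plus three standard deviations from all the Ringer's responses in each dish, and replace it with C whenever it exceeds C. Fourth, count the cells whose carbachol response passes that dish's line. Fifth, count the cells whose Ringer's response passes C itself. That is your measure of mechanical sensitivity, and it deserves its own graph.

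Now check your work. Plot Ringer's responses and uncapped lines by treatment, looking for a tall tail and frequent capping in high glucose. Because carbachol also arrives with a push, compare again among Ringer's-negative cells, admittedly a selected group, and confirm with atropine.

This approach comes from a single neuronal preparation, so see whether other reasonable values of C tell the same story. A technically noisy dish can yield false positives, and if noise and signal largely overlap, no ceiling will separate them.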